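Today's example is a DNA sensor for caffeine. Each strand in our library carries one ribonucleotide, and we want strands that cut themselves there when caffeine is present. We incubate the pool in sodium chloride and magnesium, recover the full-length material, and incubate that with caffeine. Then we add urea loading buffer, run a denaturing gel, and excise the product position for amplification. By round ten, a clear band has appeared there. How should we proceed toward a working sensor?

First ask what the razor blade rewards. It collects anything at the product position, cut or uncut. Salt from the reaction lets some guanine-rich strands fold compactly, probably as quadruplexes, even in seven molar urea. They stay folded in the gel, run like shorter DNA, and can take over your pool. Heating and then parking the tubes won't save you, because refolding takes only minutes. Even a warm gel may not melt them.

So do four things every round. First, quench with EDTA at twice the divalent metal concentration, which also protects the RNA linkage during heating. Second, ethanol-precipitate and wash with seventy percent ethanol, because EDTA leaves sodium free, and sodium alone supports folding. Third, dissolve the pellet in seven molar urea with EDTA and no added salt. Potassium, ammonium and lithium support folding too. Fourth, with the gel ready, heat at ninety degrees Celsius for five minutes and load immediately. Underline that last word.

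Now, is our existing band real? Growth over rounds and metal dependence fit either explanation, so we need evidence of a broken strand. Put different labels on the two sides of the cleavage site. Cutting separates them, whereas folding keeps both in the fast band and releases no small fragment. Next, elute the band, heat it without salt, and rerun it at once beside markers. Anything returning to full length was never cut. Finally, put a version without the ribonucleotide through the old workup. If the band persists, RNA cleavage cannot explain it.

Conserved guanine runs should make you wary, though true catalysts can have them. If folded strands dominate, restart from an early pool with the new workup. The evidence is too thin to say how often this happens, or how much chelation and desalting each contribute, so test your own band as soon as you see it.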